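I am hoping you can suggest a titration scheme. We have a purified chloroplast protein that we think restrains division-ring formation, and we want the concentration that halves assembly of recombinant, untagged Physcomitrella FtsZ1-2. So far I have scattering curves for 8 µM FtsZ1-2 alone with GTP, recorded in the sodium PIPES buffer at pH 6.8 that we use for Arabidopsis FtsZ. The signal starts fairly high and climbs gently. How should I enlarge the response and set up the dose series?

Most people would first add KCl to encourage assembly, but that precipitates this moss protein. It also aggregates at pH 6.8 and is inhibited by sodium. Your high starting signal probably reflects aggregates, so a partner that merely reduced clumping could pass for an assembly inhibitor.

Begin with fresh FtsZ1-2 kept at pH 9.5 from lysis. Transfer it to 37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Use 7.5 µM at 25 °C, start with 5 mM GTP, and read at 350 nm. The solubility evidence is only qualitative, so check recovery after spinning, and use negative staining to establish that filaments depend on GTP.

Next, exchange your partner into the same buffer and check that it stays folded and soluble. Run a twofold dilution series, subtracting a control without GTP at every dose. Divide each corrected plateau by the partner-free value and interpolate the dose giving 0.5.

Call this an apparent value at pH 10. Alkalinity could disrupt binding, so a negative result would not exclude regulation in chloroplasts.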